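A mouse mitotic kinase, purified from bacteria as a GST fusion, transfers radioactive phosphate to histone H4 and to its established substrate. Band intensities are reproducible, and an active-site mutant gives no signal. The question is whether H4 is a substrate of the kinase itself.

In the linear range, background-corrected signal is proportional to E × t × k, where E is active enzyme, t is time and k is that preparation's rate on that substrate. A GST preparation may raise k(H4) while leaving k(established) unchanged. The positive control never measures k(H4), and the mutant sets E to zero, so neither exposes this. Dividing matched signals cancels E and t, giving R = k(H4)/k(established). Therefore, measure R side by side for mock-treated fusion and cleaved, repurified kinase. Similar values support intrinsic activity in vitro. If R collapses while the established signal persists, H4 labelling depends on the tagged preparation.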